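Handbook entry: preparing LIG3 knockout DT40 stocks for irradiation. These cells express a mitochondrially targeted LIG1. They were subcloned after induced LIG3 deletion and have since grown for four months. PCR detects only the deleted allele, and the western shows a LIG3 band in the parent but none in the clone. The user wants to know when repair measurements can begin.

Most people would confirm the genotype and blot, then irradiate a healthy culture. That is correct here.

1. Check the culture's history, because blots can mislead just after induction. Ligation then collapses by days 2 to 3 while the band lingers, and unrescued cells start dying around day 4. Such experiments are timed by plasmid joining in whole-cell extracts, which chiefly reflects LIG3. Labs differ on this mismatch, so check it whenever you induce afresh.
2. Accept the PCR and western for this clone. Four months of division have diluted away the original protein, and mitochondrial LIG1 keeps the cells alive. There is no depletion window to find, so no activity time course is needed.
3. Irradiate as soon as the cells are growing exponentially. Include a LIG3-positive control with the same transgene so that extra LIG1 does not confound the comparison.
4. Analyze repair as usual. Normal rejoining does not cast doubt on the knockout, since LIG4 handles most cellular breaks and LIG1 supports alternative end joining.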